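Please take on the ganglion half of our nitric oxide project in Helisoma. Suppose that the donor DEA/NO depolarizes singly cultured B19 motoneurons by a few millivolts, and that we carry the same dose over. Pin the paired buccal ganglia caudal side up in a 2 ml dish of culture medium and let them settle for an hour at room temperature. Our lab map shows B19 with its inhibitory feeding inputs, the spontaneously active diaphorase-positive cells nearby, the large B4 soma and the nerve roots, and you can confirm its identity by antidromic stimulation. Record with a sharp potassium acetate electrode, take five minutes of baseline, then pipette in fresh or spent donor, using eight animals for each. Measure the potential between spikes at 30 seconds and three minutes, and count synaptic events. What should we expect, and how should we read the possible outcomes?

A few millivolts in a solitary B19 tells me what the donor does to a cell with no synapses and presumably little nitric oxide around it. In the ganglion, the diaphorase-positive neighbors are already firing, and if they release nitric oxide, B19's response may be partly or fully engaged before I add anything. The same dose could then do almost nothing to a perfectly sensitive cell. Staining does not prove release, so I hold this as a real possibility, but a flat trace would be ambiguous.

The donor will also reach the feeding circuit, and stronger inhibition could cancel or reverse a direct depolarization. Counting synaptic events should reveal much of that, although it would miss a steady conductance. Poor penetration worries me less, since nitric oxide crosses the sheath readily, and DEA/NO should still be releasing at three minutes at room temperature. Spent donor covers breakdown products and pipetting, antidromic stimulation settles identity, and acetate avoids loading the cell with chloride.

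I therefore expect a smaller, more variable response than in culture. Depolarization beyond the spent control with unchanged synaptic activity would be consistent with the direct effect. Hyperpolarization with more inhibitory events would point to the circuit. No change in either measure could mean insensitivity, shunting through electrical synapses or a pathway that is already saturated, and nothing in the present design separates these.

I will run the fresh and spent groups as planned, comparing each animal's change from baseline, and add a matching pair whose settling hour and recording include 1 mM L-NAME to inhibit nitric oxide synthase. If the donor response appears or grows there, particularly from a more negative baseline, I will infer that endogenous nitric oxide was masking it. If both conditions stay flat, I will report no detectable effect at this dose in the ganglion, without concluding that B19 is insensitive.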